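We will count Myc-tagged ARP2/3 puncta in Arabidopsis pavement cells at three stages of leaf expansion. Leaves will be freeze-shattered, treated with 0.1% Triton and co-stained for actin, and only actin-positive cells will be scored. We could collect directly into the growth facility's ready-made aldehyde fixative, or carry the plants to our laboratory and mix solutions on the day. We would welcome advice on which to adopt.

Review. Uneven antibody entry is the obvious objection to freeze-shattering, but scoring only actin-positive cells deals with it.

I am more concerned that a sturdy structure is vouching for a reversibly bound one during an extraction. Weak attachments fail first, so the control can survive while the subject disappears. In mildly heated yeast, a protein visible in granules can be absent from the centrifuged pellet although the usual markers are there, probably because it dissociates during lysis. Crosslinking beforehand can reveal it.

Your actin could be just such a marker, staining well in cells from which Triton has removed ARP2/3. You would undercount puncta, and might describe a stage as lacking them.

The complex can indeed wash out of aldehyde-fixed pavement cells, and its resistance to 1% Triton in microsomes offers no assurance. Bring the plants to the laboratory and crosslink with MBS, diluted from dry DMSO just before use. In PIPES-EGTA-magnesium buffer at pH 6.9 with 0.05% Triton, give 400 µM MBS for 20 minutes, then 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde for an hour. Your dilute Triton is then acceptable, and I would not accept untested saponin in place of MBS. As this rests on one laboratory's qualitative experience, budget for a pilot with and without MBS, imaged beside untagged plants at identical settings.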